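A fungal geneticist would naturally assume that colonies carrying both parents' drug resistances measure how often the parents fused. Yet each fused cell must also grow. In species whose nuclei merge early, mutants blocked in that merger fuse normally but yield fewer colonies, probably because the products arrest or die.

An enzymologist meets a similar difficulty when screening amino-acid-activating enzymes by the exchange of label from pyrophosphate into ATP. A working enzyme can give no signal, probably because exchange requires a reverse reaction that it barely performs. Trapping the forward product reveals the activity.

Each assay demands something beyond the event of interest, and reports failure of that demand as absence of the event.

**Worked case**

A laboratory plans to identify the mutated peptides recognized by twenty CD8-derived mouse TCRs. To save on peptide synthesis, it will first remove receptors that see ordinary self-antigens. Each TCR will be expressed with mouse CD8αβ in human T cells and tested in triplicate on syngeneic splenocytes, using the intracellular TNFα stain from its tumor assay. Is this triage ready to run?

Recognition corresponds to fusion or amino acid activation, while cytokine production is the added demand. Normal cells probably present too little antigen to drive it well. Self-reactive receptors could therefore survive triage, and the laboratory would search for mutated targets that need not exist. Unlike microscopy of fusing cells, the remedy here does not observe the event directly. It uses a second response that is known from experience to be more revealing.

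The plan needs CD107a, a degranulation marker that can be clearly positive on splenocytes when TNFα barely exceeds background. Add anti-CD107a as coculture begins, add brefeldin A and monensin after one hour, and stain for TNFα at five hours. Remove receptors that reproducibly exceed background by three standard deviations of the negative controls on either marker. Order peptides only for those negative on both, with working controls.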